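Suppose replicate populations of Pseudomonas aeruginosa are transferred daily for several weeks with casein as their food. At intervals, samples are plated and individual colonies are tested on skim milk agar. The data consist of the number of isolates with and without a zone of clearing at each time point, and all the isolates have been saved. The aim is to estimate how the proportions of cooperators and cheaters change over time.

Begin with what a cell needs in order to feed itself. Casein is cut into peptides by LasB and trimmed further by the secreted aminopeptidase PaAP. Both enzymes depend on LasR, and PaAP also depends on RpoS. Losing LasR removes the halo. Losing RpoS leaves the halo intact, yet still makes the cell dependent on its neighbors. Counting halos thus assigns a whole class of cheaters, potentially a quarter of the population, to the cooperators.

It follows that every isolate needs a readout for each regulator. Replicate fresh colonies at 37°C with wild-type, lasR and rpoS controls, treating marginal growth as negative.

1. For RpoS, read growth at 24 hours on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), the only nitrogen source.
2. For LasR, read growth at 48 hours on M9 agar with 0.1% adenosine as the only carbon source. This test cannot replace the first, since rpoS mutants can pass it.
3. For LasB, read halos at 18 hours on quarter-strength LB agar with 4% skim milk.

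Isolates passing all three are provisional cooperators. Let R count those that clear milk but fail NAG, L those that pass only NAG, and D those that fail everything. Among N isolates,

cheater frequency = (R + L + D)/N.

List isolates failing only adenosine separately as intermediates, and repeat other patterns.

Because these readouts are proxies, every class needs checking, including the cooperators.

4. Inoculate doubtful isolates and some positives into liquid NAG medium at OD600 0.05. After 18 hours, expect about 1.3 for wild type and under 0.1 for nulls. Partial mutants can pass on agar yet lag badly here.
5. Grow representatives alone on casein for 24 hours, obtaining m = ln(final CFU/initial CFU)/time.
6. Compete marked representatives 1:99 against a cooperator for 24 hours. Cheating means poor solitary growth together with m(isolate)/m(cooperator) above 1 in mixture.
7. Sequence rpoS, lasR and psdR in a subset. Match competitors for psdR, since its mutations improve peptide uptake independently of cheating.

The NAG test rests on limited PAO1 evidence and its mechanism is unknown, so use steps 4 to 7 to revalidate it in any other strain.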